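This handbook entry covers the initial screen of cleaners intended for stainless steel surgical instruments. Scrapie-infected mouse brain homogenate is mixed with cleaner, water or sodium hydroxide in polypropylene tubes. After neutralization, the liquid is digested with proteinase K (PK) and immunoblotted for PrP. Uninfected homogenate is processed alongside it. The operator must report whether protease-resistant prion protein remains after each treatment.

Use the conventional reading, in which resistant PrP appears as a core shifted down by about 6–8 kDa. That requirement has to be relaxed when PrP is dried onto steel and digested there, because it can then survive without shifting. In this screen the protein is digested in suspension and never meets a carrier, so the shift is expected.

1. Split every sample into portions with and without PK. The undigested portion provides the reference position, roughly 25–35 kDa.
2. Include infected and uninfected homogenate added to cleaner that has already been neutralized. These reveal whether carryover interferes with the enzyme or the blot.
3. Digest at 37°C for 30 minutes, starting with 25 µg/mL PK. Keep the amount of tissue constant so that each tube receives a comparable digestion.
4. Add reducing sample buffer and heat at 95°C for 10 minutes to denature the proteins. Keep treating the samples as infectious, since this heating does not reliably inactivate prions.
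5. Load equal tissue equivalents and use an antibody against the PrP core, because PK removes the N-terminus.
6. Read the controls first. Uninfected homogenate should go from a clear signal to a blank lane, and water-treated infected homogenate should shift to roughly 19–30 kDa. Together these show that digestion worked.
7. Report a shifted core in a cleaner-treated sample as remaining resistant PrP. Compare it with the water and sodium hydroxide lanes to judge how much the cleaner achieved.
8. If bands stay at the undigested position, suspect incomplete digestion. Check pH, carryover and enzyme activity, then repeat, because undigested normal PrP could account for them.
9. Report an empty lane as having no detectable resistant PrP. Only a bioassay can establish loss of infectivity, and a promising cleaner still needs testing against dried contamination.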